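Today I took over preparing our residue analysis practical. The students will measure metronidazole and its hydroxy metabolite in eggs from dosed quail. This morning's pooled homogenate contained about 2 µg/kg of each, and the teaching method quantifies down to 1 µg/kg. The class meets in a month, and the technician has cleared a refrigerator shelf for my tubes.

These tubes belong at −20 °C today, one per student pair. In hen eggs, both compounds survive a month frozen, but refrigeration leaves only around 40% of the drug and a quarter of the metabolite. My pool would end up near 0.8 and 0.5 µg/kg, too low for the class to quantify. Without a freezer, I would need a concentrating extraction and validated calibration below those levels. Quail egg may behave differently, so I will test replicate tubes against fresh standards after two weeks, while I can still change the exercise.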